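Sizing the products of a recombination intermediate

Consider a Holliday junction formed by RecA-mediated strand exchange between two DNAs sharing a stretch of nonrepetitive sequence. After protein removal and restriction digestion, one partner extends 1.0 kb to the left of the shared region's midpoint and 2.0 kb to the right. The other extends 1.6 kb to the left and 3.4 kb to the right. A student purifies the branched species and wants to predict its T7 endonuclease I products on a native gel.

The origin of a junction determines which prediction to use. When hyperactive TelA mutants form junctions at inverted repeats, digestion can release mostly single arms, even if the repeat has an asymmetric centre. Here RecA formed the junction in nonrepetitive DNA. It is an ordinary asymmetric junction, and the conventional model of two opposing cuts is appropriate.

Each product therefore contains two arms. Cleavage in one direction restores the parental combinations, giving 1.0 + 2.0 = 3.0 kb and 1.6 + 3.4 = 5.0 kb. Cleavage in the other direction exchanges the flanks, giving 1.0 + 3.4 = 4.4 kb and 1.6 + 2.0 = 3.6 kb. Each pair totals 8.0 kb, which checks the arithmetic. Branch migration within the shared region does not alter these sizes, because one arm gains what the other loses.

The student should run digested and untreated samples beside a linear ladder. The untreated lane shows whether any parental DNA survived purification. Loss of the slow species with appearance of the predicted bands supports the junction assignment, although the two pairs need not be equally abundant.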